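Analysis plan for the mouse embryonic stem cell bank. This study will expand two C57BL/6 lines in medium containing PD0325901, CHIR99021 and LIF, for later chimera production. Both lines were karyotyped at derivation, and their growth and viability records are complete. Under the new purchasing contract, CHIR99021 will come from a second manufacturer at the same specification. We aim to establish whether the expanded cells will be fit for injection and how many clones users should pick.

The derivation karyotypes predate the change of manufacturer. In rat ES cells, CHIR99021 of comparable stated purity from another source can roughly double aneuploidy, or worse, within about three passages, with no obvious effect on growth or survival. The evidence is narrow and does not establish that mouse cells respond alike, so we will test this before expansion.

1. Banking stocks will stay frozen, and we will reserve original inhibitor as the control.
2. We will specify beforehand the minimum euploid fraction for injection and the largest tolerable decline.
3. One karyotyped vial per line will be divided between media identical except for CHIR99021 source. Both arms will run for at least three passages of about 48 hours.
4. A blinded scorer will assess about 55 G-banded metaphases per arm against the normal 40-chromosome complement, noting which chromosomes are lost or gained. This gives roughly 80% power for a 25-point decline, whereas twenty would expose only gross damage.
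5. For each line, we will report d = p_old − p_new, with the interval d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. Here p is the euploid fraction and n is the number of metaphases.
6. The product will pass only if p_new reaches our minimum and the interval's upper end lies below the tolerable decline. An inconclusive result will prompt further scoring. Failure will mean banking unexposed cells in the original product.
7. Clone recommendations will use the fresh measurement. If clone yield follows bulk euploidy, halving the euploid fraction doubles the number to pick.
8. Every karyotype will carry its supplier and lot, and clones will be karyotyped again before injection.

Growth and viability will be reported, but neither can qualify the product, because a culture with many abnormal cells may score well on both.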